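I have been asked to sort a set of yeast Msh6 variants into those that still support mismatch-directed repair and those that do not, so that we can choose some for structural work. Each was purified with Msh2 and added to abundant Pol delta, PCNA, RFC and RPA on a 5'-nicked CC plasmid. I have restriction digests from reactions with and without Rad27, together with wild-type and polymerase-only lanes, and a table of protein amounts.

Msh2-Msh6 shuts down Pol delta strand displacement through its interaction with PCNA, even when it cannot bind a mispair. With a slight excess over PCNA, I should therefore see product with polymerase alone, almost none after adding wild-type complex, and recovery with Rad27.

I will first calculate moles of complex per mole of PCNA trimer for every variant. Suppression should be nearly complete around 1.3 and partial below 1, although I need to titrate that in our conditions.

A blank lane without Rad27 cannot earn a variant a pass for recognition. If extra PCNA restores product, the blank reflects suppression. A strong lane could mean poor PCNA binding, so I will look for the slower, flap-bearing fragment that marks displacement.

My classification will rest on the mature product gained when Rad27 is added, measured against each variant's own nuclease-free lane. Subtracting the polymerase-only signal would undercount that gain. I also need a known mispair-binding mutant, which should suppress but fail to repair, because Rad27 can produce normally sized fragments without Msh2-Msh6.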